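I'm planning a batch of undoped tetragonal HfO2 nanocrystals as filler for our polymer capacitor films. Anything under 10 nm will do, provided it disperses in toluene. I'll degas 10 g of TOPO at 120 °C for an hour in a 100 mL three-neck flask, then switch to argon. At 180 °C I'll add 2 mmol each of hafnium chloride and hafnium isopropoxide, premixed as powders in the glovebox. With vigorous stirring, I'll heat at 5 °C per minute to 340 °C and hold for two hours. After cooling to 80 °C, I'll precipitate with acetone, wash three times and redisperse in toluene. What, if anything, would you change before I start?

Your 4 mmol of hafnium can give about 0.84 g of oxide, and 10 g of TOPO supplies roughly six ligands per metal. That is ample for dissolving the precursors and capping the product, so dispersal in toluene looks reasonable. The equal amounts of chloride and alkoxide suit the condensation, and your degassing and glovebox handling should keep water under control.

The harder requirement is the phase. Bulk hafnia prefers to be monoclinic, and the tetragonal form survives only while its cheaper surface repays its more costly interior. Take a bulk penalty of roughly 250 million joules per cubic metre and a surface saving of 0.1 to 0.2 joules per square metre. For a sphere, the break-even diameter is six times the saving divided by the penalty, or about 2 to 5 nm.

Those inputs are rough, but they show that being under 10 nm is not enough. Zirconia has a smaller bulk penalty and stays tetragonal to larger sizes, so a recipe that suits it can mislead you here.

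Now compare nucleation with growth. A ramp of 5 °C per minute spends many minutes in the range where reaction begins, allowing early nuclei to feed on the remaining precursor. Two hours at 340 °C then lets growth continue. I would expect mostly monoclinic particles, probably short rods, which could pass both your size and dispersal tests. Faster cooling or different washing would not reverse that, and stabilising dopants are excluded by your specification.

If the trouble starts during the ramp, is there any need to expose the precursors to it? They are already a premixed powder, so they can just as easily go in after the TOPO is hot. Reaction should then start throughout the flask at nearly the same moment. Eight times as many nuclei would halve the final diameter for the same yield, and once the precursor is spent, the hold offers much less opportunity for growth.

My break-even estimate is too rough to say whether that will suffice, and I cannot calculate the number of nuclei. The outcome rests on limited experimental evidence that addition to hot TOPO generally leaves rounded tetragonal crystals a few nanometres across. A diffraction measurement on your product would confirm it.

I would change only the order of heating and addition. Take the degassed TOPO to 340 °C, pour in the mixture of 2 mmol of each precursor in one portion against flowing argon, stir hard for two hours, and keep your acetone workup. Shield and vent the flask for the sudden release of vapour, and check the phase by X-ray scattering before using the filler. I am fairly confident that this will meet your specification.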